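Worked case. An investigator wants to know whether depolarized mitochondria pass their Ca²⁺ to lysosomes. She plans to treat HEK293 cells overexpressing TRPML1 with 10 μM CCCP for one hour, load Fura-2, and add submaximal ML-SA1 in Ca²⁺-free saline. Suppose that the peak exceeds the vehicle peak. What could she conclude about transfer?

The argument infers an amount from a rate, after a treatment that can change the rate directly. Flow is roughly the product of the number of channels, their open probability and the driving force. For illustration, doubling open probability at 70% of the driving force gives 40% more flow.

CCCP produces oxidants that raise the open probability of TRPML1. She might therefore report a gain of Ca²⁺ in lysosomes that had lost some.

The larger peak does not establish transfer. Even with overexpression, this treatment enlarges the ML-SA1 response while reducing the response to GPN, a rough, channel-independent measure of content. She should apply each probe to separate sister coverslips with 1 mM EGTA, subtract baselines, and express each peak relative to vehicle. GPN below one with ML-SA1 above one would point to a persistently active channel that is probably draining the store.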